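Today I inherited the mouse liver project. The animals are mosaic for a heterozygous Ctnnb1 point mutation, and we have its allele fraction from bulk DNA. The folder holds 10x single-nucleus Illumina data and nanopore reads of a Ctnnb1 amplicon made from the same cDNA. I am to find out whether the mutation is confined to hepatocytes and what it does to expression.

First I will list the barcode and UMI pairs that Illumina assigns to Ctnnb1, and build strict genotypes from long reads matching that list. Barcodes alone, even with consensus calling, can yield far more mutants than bulk DNA allows. The strict genotypes will settle which cell types are carriers. Barcode-only genotypes cover more nuclei, so I will use them, but solely for expression comparisons within those types. Any surprising carrier that survives gets a DNA check before I filter it, as microglia should in cortical dysplasia, where labs disagree about them.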